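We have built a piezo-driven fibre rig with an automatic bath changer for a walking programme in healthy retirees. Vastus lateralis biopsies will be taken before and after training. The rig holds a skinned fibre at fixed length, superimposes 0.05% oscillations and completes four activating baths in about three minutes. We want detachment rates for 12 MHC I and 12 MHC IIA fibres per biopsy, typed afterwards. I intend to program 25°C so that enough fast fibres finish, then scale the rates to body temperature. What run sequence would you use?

Program the measurements at 37°C. Scaling from 25°C is unreliable because effects can change direction. High phosphate with acidosis, for example, can slow MHC IIA kinetics at 25°C yet speed them at 37°C. You also have little yield to gain by cooling. Heat damage seems to depend largely on attachment and movement, and with the following sequence you should lose only about 5% of either type.

1. Apply dye-marked glutaraldehyde at both ends, 1–2 mm apart, and attach fresh T-clips over the fixed tissue.
2. Load solutions containing 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol.
3. Set sarcomeres to 2.65 µm, activate maximally at 15°C, relax and readjust their length.
4. Ramp to 37°C over 1–2 minutes in relaxing solution. Zero the force and visit a low-EGTA pre-activating bath.
5. Record plateau tension in the four baths in random order. Without relaxing, repeat that order with 0.05% oscillations at 3–200 Hz for about 40 seconds each.
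6. Fit the modulus with Y(ω) = A(iω/α)^k − Biω/(2πb + iω) + Ciω/(2πc + iω), where ω is angular frequency and α = 1/s. A and k describe structural viscoelasticity, B and C are cross-bridge magnitudes, 2πb is the force-production rate and 2πc is your detachment rate.
7. Log tension before and after every sweep, rejecting poor fits and fibres that lose over 10%.

Abundance will set your workload. With roughly 35% MHC I and 55% MHC IIA, run 12/(0.95 × 0.35), rounded up to 37 fibres per biopsy, or 39 to allow 12% exclusions. Update the shares from your gels.

These precautions have limited validation, and only as a set, so keep them all and compare tension loss across types and baths on your new rig. If exclusions clearly exceed 12%, examine fixation and handling first, including bath transfers. Slack tests or longer runs would need their own pilot.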